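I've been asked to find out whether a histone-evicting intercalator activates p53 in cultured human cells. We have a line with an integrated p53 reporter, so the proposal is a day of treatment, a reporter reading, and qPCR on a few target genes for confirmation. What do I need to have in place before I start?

I need cells without p53. Drugs like this activate the reporter in its absence, and CBL0137 induces endogenous targets largely without it too, so agreement between my assays wouldn't settle anything. Nucleosome loss might directly set off promoters holding paused polymerase, or the reporter might be desilenced while another stress-responsive factor drives the genes. Findings vary by lab, so I'll measure both readouts in our own matched wild-type and knockout cells, with etoposide as the p53-dependent control. I'll call a response p53-dependent only if the knockout abolishes it.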